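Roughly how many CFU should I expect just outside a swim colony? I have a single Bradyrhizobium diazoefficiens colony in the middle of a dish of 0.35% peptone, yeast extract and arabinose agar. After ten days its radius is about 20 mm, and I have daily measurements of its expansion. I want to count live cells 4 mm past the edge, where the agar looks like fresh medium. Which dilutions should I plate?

People usually assign the edge 10⁷–10⁸ cells/ml, as for faintly turbid broth, and extrapolate an exponential drop to around 10⁵, but this can undershoot by two orders of magnitude. The edge may be much denser than it looks, and a motile subpopulation appears to move ahead of it, so your expansion rate need not predict the tail. How much each effect contributes is unknown.

Expect about 10⁷ CFU/ml at your position. With neighbouring colonies, the clear strip between them can reach about 10⁸. These guides come from one strain on plates with several colonies, so applying them to a lone colony is an inference to check.

Mix 100 µl of agar with 900 µl of sterile diluent, which counts as 10⁻¹. Vortex for 30 seconds, shake for 10 minutes and vortex once more. Plate 20 µl drops in triplicate from 10⁻² to 10⁻⁶, and read them around day five. CFU/ml equals colonies/(0.02 × total dilution), so 20 colonies at 10⁻⁴ would mean 10⁷.

Take any more distant samples first, and get your blank from a dish you never inoculated.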